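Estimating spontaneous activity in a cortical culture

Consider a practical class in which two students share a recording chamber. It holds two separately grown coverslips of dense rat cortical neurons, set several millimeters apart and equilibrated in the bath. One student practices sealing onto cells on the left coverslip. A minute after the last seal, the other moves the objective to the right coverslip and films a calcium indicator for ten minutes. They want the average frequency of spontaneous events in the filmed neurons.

The pipette and the camera were used on different coverslips, with no cells bridging them. This decides whether the beginning of the film is usable.

Within one connected culture, pipette outflow and membrane indentation can start a calcium wave that travels several hundred micrometers, apparently through gap junctions. Neurons that respond remain more excitable for minutes, although their input resistance is unaltered. Measurements near a seal are therefore deferred for at least 5 minutes, and ideally 10, after the most recent approach.

The wave does not cross to a physically disconnected network. Here, the filmed cells were never approached and have no cellular path to those that were. Discarding the opening minutes would only waste data, so the ordinary analysis applies to the entire film.

1. Inspect the film for movement and loss of focus, and correct any sideways drift so that each outline stays on its cell.
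2. Outline each neuronal cell body, extract its mean fluorescence in every frame, and subtract the local background.
3. Estimate resting fluorescence, F0, from quiet periods, allowing it to follow slow bleaching. Calculate ΔF/F as (F − F0)/F0.
4. Detect events using one rule for all cells, such as a rise exceeding three standard deviations of the baseline noise for several frames. Check a sample of traces by eye.
5. Divide each cell's event count by the full ten minutes. Retain healthy but silent neurons, because dropping them inflates the average.
6. Report the mean and spread in events per minute. A calcium event may contain several action potentials, so this figure should not be called a spike rate.

Had the first student sealed onto a neuron in or near the filmed field, the second would have needed to hold off. With the arrangement described, the recording counts from its first frame.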